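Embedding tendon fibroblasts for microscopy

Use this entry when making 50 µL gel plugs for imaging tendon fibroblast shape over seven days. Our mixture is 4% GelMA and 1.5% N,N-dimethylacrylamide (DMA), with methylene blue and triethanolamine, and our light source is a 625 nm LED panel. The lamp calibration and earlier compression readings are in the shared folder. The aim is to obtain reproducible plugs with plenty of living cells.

Steps 4 to 6 matter most. A freshly set plug can still contain most of its DMA as free monomer, whose toxicity rises strongly with warmth. Working fast and rinsing warm therefore gives too little protection.

1. Place the panel in a 4 °C enclosure with the moulds and wash medium, so that nothing rewarms the cells. Do not raise DMA above about 2%, as higher levels kill more cells.
2. Make a practice plug without cells. Find the lowest temperature at which you can pipette the mixture, cure as below, and leave the plug at 37 °C for an hour. If it melts, extend the exposure, because cold slows crosslinking while making GelMA look set.
3. Dissolve the GelMA warm, cool to your pipetting limit, add just-harvested cells and cast without delay. Harvest anew for each batch, because cells deteriorate over hours even on ice.
4. Illuminate at 4 °C, starting from ten minutes at about 44 mW/cm². Low temperature probably protects by slowing DMA entry into cells.
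5. Soak each plug in about 3 mL of medium at 4 °C for ten minutes, once or twice, to let the monomer escape. Allow extra time for thicker plugs.
6. Swap in clean medium before going to 37 °C, because the spent wash contains DMA.
7. Log the chilling time, keep it the same between batches, and run compression tests on both cold-cured and room-temperature plugs. Expect little difference with our mixture, but measure it, since prechilling stiffens some richer GelMA formulations with other initiators.
8. Score survival and spreading on days 0, 1 and 7, because damage takes time to show. A moderate dip after one day can resolve within the week.

Cold protection is documented for just one fibroblast line and chemistry, and cold washing has not been assessed by itself. Check that our tendon cells tolerate chilling, and culture room-temperature plugs in parallel.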